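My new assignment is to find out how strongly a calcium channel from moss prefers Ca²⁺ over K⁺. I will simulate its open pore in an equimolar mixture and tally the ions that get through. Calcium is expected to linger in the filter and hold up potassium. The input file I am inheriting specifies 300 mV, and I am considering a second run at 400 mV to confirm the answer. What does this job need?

Those two runs could agree simply by both having lost the preference. A simulated CaV1 pore favors calcium over sodium by tens to one at 100 mV and hardly at all at 200 mV. My own hunch is that the stronger pull makes calcium a poorer plug. The moss channel may tolerate more voltage or less, so I need a properly low reference. I will replace the 400 mV run with long runs at 100 mV, put confidence intervals on both ratios, and drop 300 mV unless they are tight and agree.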